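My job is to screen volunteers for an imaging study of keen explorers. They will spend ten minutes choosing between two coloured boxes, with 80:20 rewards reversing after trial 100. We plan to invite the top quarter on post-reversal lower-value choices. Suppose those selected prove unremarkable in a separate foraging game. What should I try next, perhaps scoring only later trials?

Selecting the extremes of an indirect score collects people high in anything that raises it. Height maps made with a hovering pipette have this problem: surface charge alters the gap, so some apparently tall features owe much of their stature to the charge of their surroundings.

Habit could be lifting my candidates in that way. I might be recruiting the most persistent volunteers and turning away real explorers.

A later window wouldn't reliably rescue the screen. Post-reversal, the lower-valued box is typically the one a person favoured before, and habit can keep them there for dozens of trials after value learning is done. I'll instead rerank everyone on lower-value choices between their learning plateau and trial 100, where habit supports the better box. I'll also check whether the original high scorers mainly made losing runs on their old favourite. If habit spoiled the screen, the new ranking should track foraging better, which I'll test before booking scans.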